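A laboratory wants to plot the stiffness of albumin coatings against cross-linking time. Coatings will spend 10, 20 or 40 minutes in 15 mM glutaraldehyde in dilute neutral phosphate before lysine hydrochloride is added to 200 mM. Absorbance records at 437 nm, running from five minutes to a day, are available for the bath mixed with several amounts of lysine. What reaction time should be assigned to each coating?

Most people would stop the clock at lysine addition, trusting the excess. But speed depends on both amine and salt, and added chloride equals added lysine hydrochloride. If salt's inhibition outweighs the extra amine, speed peaks, plausibly near 50 mM, while endpoints still agree.

Absorbance tracks accumulated colored product, so apparent conversion is X(t) = A(t)/A∞, using the high doses' shared endpoint. Choose the dose with the highest early X, and test salt's role with 50 mM plus 150 mM NaCl. Count quenching time as continued cross-linking. Because color is indirect, verify with an aldehyde assay.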